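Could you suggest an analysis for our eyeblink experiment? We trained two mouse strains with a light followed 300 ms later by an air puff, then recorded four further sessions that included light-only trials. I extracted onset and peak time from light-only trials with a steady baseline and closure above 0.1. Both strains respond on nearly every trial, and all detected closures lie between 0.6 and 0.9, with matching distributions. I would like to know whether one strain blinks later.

You can compare the latencies directly, using the trials you have already selected.

A 0.1 threshold causes trouble when one group learns poorly. Small, randomly timed lid movements then make up more of its detections, pulling average onset and peak toward the middle of the search window. In that situation, the timing model needs each trial's amplitude as a covariate. Your smallest closure is 0.6, however, and the strains match in response size and frequency. Those small movements are absent from your selection.

Fit this model once for onset and once for peak time:

`latency ~ strain + factor(session) + (1|mouse) + (1|mouse:session)`

The random effects account for trials sharing an animal and a recording day. Report each strain difference in milliseconds with its confidence interval, and plot the individual mouse means. If consistency also interests you, divide each mouse's latency standard deviation by its mean and compare those values between strains.

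Give response frequency and amplitude alongside the results. A latency difference here can be read as a difference in timing.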